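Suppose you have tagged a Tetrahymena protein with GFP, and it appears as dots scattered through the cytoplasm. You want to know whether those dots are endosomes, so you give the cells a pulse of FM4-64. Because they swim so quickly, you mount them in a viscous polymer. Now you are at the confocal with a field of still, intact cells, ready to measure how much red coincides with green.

You will be tempted to photograph them all. But holding these cells still can change what the dye labels. Some develop what appear to be multivesicular phagosomes, perhaps from stress, and FM4-64 accumulates there. The longer the coverslip is on, the more cells are affected, especially in polyethylene oxide.

So turn off the green display, which keeps the answer from influencing you, and focus through each cell in red. Do you see bodies as large as phagosomes, with little vesicles inside? I don't mean ordinary food vacuoles or the usual cluster of endosomes at the rear. Set your limit in advance, and photograph and measure only cells with few or none. Work early, and keep making new slides.

Why be so strict? Your software counts those bodies along with the endosomes. Put a third of the measured dye in bodies without your protein, and the dye's overlap falls by a third. That is arithmetic, since the observations themselves are only qualitative. Check it yourselves by plotting overlap and the proportion rejected against minutes since mounting.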